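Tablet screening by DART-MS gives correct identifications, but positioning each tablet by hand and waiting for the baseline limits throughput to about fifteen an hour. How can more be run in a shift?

The biggest gain usually comes from a motorised linear rail with a multiple tablet holder, which carries a row of tablets through the gas stream in one acquisition. Start at about 0.5 mm/s, and speed up while you still get several good scans per tablet. With a second holder to load while the first runs, doubling or tripling throughput is a reasonable aim.

Before buying, time ten tablets to see where the four minutes go. If most is baseline recovery, you are probably overloading the source. Expose each tablet for only two or three seconds at the edge of the stream, and clean the inlet ceramic, since deposits prolong the tail. Bare tablets can shed particles, so if deposits return, try each in the tip of a folded filter paper cone, clamped shut on the gas axis. The paper retains solids while passing analytes, at some cost in sensitivity. Time this too, as it may need longer exposure. If file handling and review dominate, record a batch in one file and automate the library search.

Without a rail, a simple fixed jig removes most of the positioning time. Alternatively, touch the closed end of a disposable glass capillary to each tablet's core and present that. This transfers less material, clears faster and suits awkward shapes. Either way, split or scrape coated tablets in batches beforehand.

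Check the faster method on known tablets, including a low dose product straight after your strongest one, to reveal both carryover and missed identifications. Then include a blank and a check standard every ten to twenty samples.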